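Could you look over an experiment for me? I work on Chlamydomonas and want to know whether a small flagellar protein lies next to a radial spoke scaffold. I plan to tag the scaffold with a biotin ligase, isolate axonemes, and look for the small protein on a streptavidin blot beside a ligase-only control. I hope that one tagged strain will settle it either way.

Your ligase sits on only one member of the pair, so a weak band cannot settle it. In Dictyostelium centrosome preparations, γ-tubulin is barely labeled by its neighbor CDK5RAP2, but putting BirA* on γ-tubulin lights up CDK5RAP2 while the fusion stays dim. Your alga may or may not follow suit.

Run your experiment, and if the candidate is doubtful, tag it with the same enzyme. Blot both strains with your control, locating both proteins by antibody. If the new fusion localizes properly and distinctly labels the scaffold above background, accept the pairing regardless of the fusion's own brightness.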